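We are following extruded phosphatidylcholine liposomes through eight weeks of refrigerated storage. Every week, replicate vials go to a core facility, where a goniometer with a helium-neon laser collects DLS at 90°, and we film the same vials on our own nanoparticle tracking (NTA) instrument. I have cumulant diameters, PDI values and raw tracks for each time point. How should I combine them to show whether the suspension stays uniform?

A quick analysis that converts NTA to intensity weighting could certify uniformity after the liposomes have broadened. With your optics, the thin-shell weight vanishes near 350 nm, so vesicles growing towards that size scarcely count. Converted relative variances typically run about 40% below PDI, with no general improvement in the means.

Keep number weighting throughout. For each vial, fit the tracks by iterative maximum likelihood, starting from a uniform distribution, until chi-squared between the measured and modelled mean squared displacement histograms shifts by less than 1%. Normalise the bins with pᵢ = Nᵢ/ΣNᵢ, then obtain the mean diameter m = Σpᵢdᵢ and relative variance RV = Σpᵢ(dᵢ − m)²/m².

Plot m with the cumulant diameter, and RV with PDI, against time. Label the weightings and judge stability from both width curves.

Width differences around 0.05 are ordinary, as are NTA means up to 20% lower, or 25–40% lower as PDI approaches 0.3. These margins are not established across instruments, so check yours with monodisperse beads, and look for aggregates whenever the curves separate further.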